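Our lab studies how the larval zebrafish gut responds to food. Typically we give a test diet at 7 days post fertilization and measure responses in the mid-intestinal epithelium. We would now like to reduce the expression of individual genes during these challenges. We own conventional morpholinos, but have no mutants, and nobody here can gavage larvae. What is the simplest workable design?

Add the morpholinos you own to the fish water. Injecting eggs leaves little activity by day seven, and gavage or cell-penetrating conjugates are unnecessary here. Specialized mid-intestinal enterocytes take in luminal contents by pinocytosis, and despite the expected endosomal trapping, enough oligo reaches its target to be useful.

1. Immerse six-day larvae in 20 µM oligo (20 nmol per millilitre), with siblings in a matched control.
2. Start the diet 24 hours later, keeping the oligo present throughout. Allow about 48 hours of exposure for long-lived proteins.
3. Find the absorbing segment with fluorescein-tagged oligo, and measure knockdown and epithelial responses there. Use quantitative RT-PCR on sorted fluorescent cells for splice blockers, or protein measurements for translation blockers. Surrounding tissue would dilute the effect.
4. Confirm findings with a second oligo and a concentration series, and check intake and transit with fluorescent microspheres in the food.

Expect partial knockdown, and verify each gene, because experience with this approach is limited. For complete loss, or effects in the anterior intestine, use genetic methods.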